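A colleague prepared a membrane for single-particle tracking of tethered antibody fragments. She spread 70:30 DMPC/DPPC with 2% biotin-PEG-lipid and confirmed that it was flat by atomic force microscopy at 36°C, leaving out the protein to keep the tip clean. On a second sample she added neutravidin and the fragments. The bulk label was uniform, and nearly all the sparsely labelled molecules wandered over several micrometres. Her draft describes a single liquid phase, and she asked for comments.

The decisive image is missing, because the membrane was never scanned with protein on it. This mixture should finish melting near 31°C, but binding neutravidin can apparently induce gel domains several degrees higher. They are too small for conventional fluorescence to resolve. Molecules skirt them through continuous fluid, so long tracks, like full photobleaching recovery, show only that the fluid is connected. I recommend the following work.

1. Prepare this mixture, compositions on either side, and pure DMPC as a fully fluid reference. Use the same support, anchor percentage and temperature, and verify similar protein coverage by fluorescence.

2. Scan areas roughly 3 µm across on the bare membrane at 36°C. Introduce neutravidin into the liquid cell at the assay loading, allow about an hour, and rescan. If she does only one thing, it should be this.

3. Measure mobility on every coated composition. Tracking with identical settings allows a comparison, and bleaching the bulk label gives an independent check. The mobile fraction is R = (final − postbleach)/(prebleach − postbleach). A short, uniform bleach of a disc of radius w gives D = 0.224w²/t, with t the half-time.

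4. Graph D and R against composition. D on the fluid plateau with R near one is compatible with one phase. Repeatably lower D with R still near one indicates likely obstacles, and the drop may be only about a sixth. When both decline, the fluid is losing connectivity.

5. Exclude protein aggregates by scanning coated DMPC and seeing whether features disappear on heating and return on cooling.

6. Until then, describe the fragments as mobile in connected fluid, with gel nanodomains possible. Should the experiment require one phase, move comfortably inside the plateau.

The effect is documented for just one lipid pair and linker, its mechanism is unknown, and the gel assignment is indirect. She should therefore locate the boundaries on her own support.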